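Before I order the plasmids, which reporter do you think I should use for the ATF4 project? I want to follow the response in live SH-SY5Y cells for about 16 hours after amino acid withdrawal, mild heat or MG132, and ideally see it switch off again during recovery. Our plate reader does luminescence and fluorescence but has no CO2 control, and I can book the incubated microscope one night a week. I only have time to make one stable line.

I'd use an ATF4 translational reporter driving NanoLuc-PEST: the human ATF4 5′ leader with its upstream ORFs intact, and the luciferase starting at the ATF4 start codon. It is bright enough for SH-SY5Y and turns over fast enough to show recovery. Put it in a lentiviral vector with a moderate promoter such as PGK, check that the inhibitory uORF still overlaps the reporter out of frame, and keep a selected pool. Avoid firefly, which even mild heat inactivates.

For the plate reader, start with 30,000 cells per well in a white 96-well plate, using phenol red-free, low-bicarbonate medium with 20 to 25 mM HEPES. Add Endurazine about two hours before treatment, seal the plate, and read every 15 minutes at 37°C. Use dialysed serum for starvation and its controls, and replenish substrate at every medium change.

The main catch is MG132, which stabilises any PEST reporter and so raises the signal independently of ATF4 translation. Order a matched control with the uORF start codons mutated, and compare both constructs transiently under each stress. This also reveals the general fall in translation. Try 0.5 to 1 µM MG132, with a four-hour pulse for recovery experiments.

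Before making the line, check that 100 to 300 nM thapsigargin induces the reporter and 200 nM ISRIB blunts it. Later, confirm the rise and fall with a few ATF4 westerns.

The same leader driving a destabilised, fast-maturing fluorescent protein is better if differences between cells are your main question, but you'd be limited to one run a week. An ATF4 response element reporter is better if you care chiefly about transcriptional output. Otherwise, use your microscope night to check that the cells tolerate 16 hours of each treatment.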